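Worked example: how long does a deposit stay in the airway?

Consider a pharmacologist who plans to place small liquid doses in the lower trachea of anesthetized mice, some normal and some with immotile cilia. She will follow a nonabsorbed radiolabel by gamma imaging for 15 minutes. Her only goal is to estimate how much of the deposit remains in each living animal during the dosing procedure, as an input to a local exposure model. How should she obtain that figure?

A hasty report might label the result "ciliary transport," when the camera measures removal by all routes together. That distinction matters when an experiment is meant to judge the cilia. To an extent that differs among laboratories, breathing can move tracer well enough to conceal complete ciliary failure, so such experiments call for a local comparison of breathing and freshly euthanized animals.

This pharmacologist, however, needs the amount left in a living mouse. Liquid removed by breathing reduces local exposure just as liquid removed by cilia does. Ordinary live imaging answers her question, and no postmortem group is needed.

She should use one anesthetic regimen, posture and deposition site throughout, and record breathing rate as usual. After excluding the stomach from the counting region, she calculates:

Percent retained = 100 × remaining counts/initial counts.

Percent cleared is 100 minus this value. Should the two groups retain similar amounts, that similarity is a valid finding about their exposure. She reports the measurement as total clearance under the stated anesthetic and enters each live retention curve directly into her model.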